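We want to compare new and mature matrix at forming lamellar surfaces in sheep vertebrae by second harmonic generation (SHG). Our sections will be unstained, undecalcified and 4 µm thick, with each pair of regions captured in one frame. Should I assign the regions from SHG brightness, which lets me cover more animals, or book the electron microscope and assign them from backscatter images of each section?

Laser drift between images is the usual concern, but each of your pairs shares a frame. I'm more concerned that intensity would be deciding what each region is. Sorting by brightness supposes that signal follows the amount of material, and it can reverse the labels when regions also differ in how they generate or transmit light.

You would naturally call the brightest matrix mature, since mature bone is packed with fibrils. Yet the limited evidence from sections like yours consistently shows deep osteoid to be brighter, with far fewer fibrils. Its collagen molecules seem to be aligned already, and mineral may attenuate the signal from bone. You would swap new for old, and shift the mineralization front outward by around 8 µm.

Book the microscope. Collect SHG first, with the gain set so that osteoid doesn't saturate, then map mineral on that very section and overlay the images using osteocyte lacunae. Outer edges won't serve, as osteoid may be invisible in backscatter. Provisionally call the bordering band with SHG but little or no mineral deep osteoid, and handle the roughly 10 µm mineralization gradient separately. Subtract background from both intensities, then divide osteoid by adjacent bone of similar lamellar orientation, expecting a ratio above one.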